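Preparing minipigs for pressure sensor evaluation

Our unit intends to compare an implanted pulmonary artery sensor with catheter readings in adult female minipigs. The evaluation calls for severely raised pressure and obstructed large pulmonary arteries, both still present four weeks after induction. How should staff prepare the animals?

Start with long silk alone. It gives persistent proximal obstruction and mean pulmonary pressure around 50 mmHg in young, uncastrated Landrace × Large White males of 25–30 kg, without the complexity of combined insults. Efficacy and safety in adult female minipigs are unproven.

1. Begin with two or three animals, because even the young males suffer losses of roughly a quarter.
2. Cut size 0 silk to 15 cm, since this length plugs large arteries. Prepare 15–30 strands per session.
3. Maintain normocapnia on room air, so that ventilation doesn't distort pressure.
4. Flush strands individually through a pulmonary artery sheath with saline, so that you can stop promptly.
5. Treat left, right, then left at weekly intervals, sparing the right cranial lobe to preserve a perfused region.
6. Limit acute strain by stopping above mean pulmonary pressures of 40, 45 and 50 mmHg, respectively. Quit earlier for declining cardiac output, mean systemic pressure below 60 mmHg or total occlusion.
7. Log strand counts, with pressures and angiograms around each session and four weeks after the last. Enroll the remaining animals if induction is tolerated and obstruction and severe hypertension persist.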